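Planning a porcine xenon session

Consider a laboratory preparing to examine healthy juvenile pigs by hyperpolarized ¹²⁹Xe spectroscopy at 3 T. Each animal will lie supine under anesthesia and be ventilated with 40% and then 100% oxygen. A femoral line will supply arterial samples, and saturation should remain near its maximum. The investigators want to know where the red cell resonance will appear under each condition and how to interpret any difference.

The spectrum arises as inhaled xenon passes from the airspaces into tissue and plasma, and then into red cells. These environments give the gas, membrane and red cell lines. With gas set to zero, the whole-lung membrane line stays near 197 ppm.

The porcine red cell line moves downward with added oxygen, from about 209 ppm at an arterial oxygen tension (PaO₂) of 180 mmHg to about 207 ppm at 390 mmHg. Its signal relative to the membrane also gains about a fifth. Saturation gives no warning of this, and a human blood calibration points the wrong way.

Acquire three scans at equal lung inflation, ahead of any contrast agent. Take the first after 20 minutes on 40% oxygen and the second after 20 minutes on 100%. Take the third on 40%, once PaO₂ is back at its original level. Record PaO₂ before each.

Initialize the fit from the laboratory's own mean spectrum, using a Voigt profile for the membrane and Lorentzian profiles for the other lines. Report the shifts from gas and the spacing between the dissolved lines, which is immune to reference drift. Because lobes differ, compare like regions.

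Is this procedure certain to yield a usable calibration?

No. The fall is the expected response in such pigs, but its cause is unresolved. Oxygen tension may drive it, while contributions from anesthetic duration or residual gadolinium have not been ruled out. The third scan tests whether the change follows oxygen back. Even a good arterial calibration cannot be relied on to map regional oxygen.

Let the spacing determine the next step. When it is unchanged despite a higher PaO₂, examine regional maps and do not use the values above. When it contracts without recovering, investigate the passage of time and the state of the lungs. When it contracts and recovers, calibrate against measured PaO₂, including randomly ordered intermediate mixtures to reveal any curvature. In all other comparisons, hold inspired oxygen constant.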